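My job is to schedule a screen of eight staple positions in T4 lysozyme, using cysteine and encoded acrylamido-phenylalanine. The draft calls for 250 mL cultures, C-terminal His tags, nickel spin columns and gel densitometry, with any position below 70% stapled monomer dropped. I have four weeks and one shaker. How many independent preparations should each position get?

Before counting replicates, I notice that every sample takes the same purification route while potentially still able to form covalent bonds. If a route encourages the wrong bonds, repeating it repeats the bias, and averaging won't separate a poor design from poor handling.

Here the shared route is a tag and a nickel column. In myoglobin, that combination gives variable amounts of dimers and oligomers with this electrophile, even at sites that are mostly monomeric when prepared untagged. The cause is unknown, so for lysozyme I have only a suspicion. If it carries over, though, good positions could miss my cutoff in triplicate.

I'll make tag-free preparation the default and spend the first two weeks taking two positions through both routes. A TAA stop before the tag will give me the untagged versions. T4 lysozyme is basic, so I'll try cation exchange near pH 6, check for truncated products, and incubate overnight near pH 8.5 before running gels. If the tagged route is harmful, its lanes should show more oligomer. The remaining weeks can go to duplicate preparations, with no position dropped for oligomerizing until I've seen it untagged.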